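Have you ever wondered why mouse cortex, late in its development, still seems full of freshly divided astrocytes? Sister cells sit in close pairs long after division has almost ceased. They drift apart more slowly with age, and some probably never separate, so anyone counting pairs greatly overestimates how many cells are being born.

Plant biologists meet the reverse. A tagged protein sent into peroxisomes delivers its RNA cargo well, yet gives barely a band when those organelles are purified, possibly because the tag promotes its breakdown or export. In each case, a head count depends on length of stay as much as on recruitment. That brings me to your proposal.

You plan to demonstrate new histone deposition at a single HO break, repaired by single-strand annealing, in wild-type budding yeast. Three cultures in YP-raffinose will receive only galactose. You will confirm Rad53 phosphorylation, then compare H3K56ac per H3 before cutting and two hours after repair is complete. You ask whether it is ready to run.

Not quite, because yours is a head count too. Deposition recruits marked histones, as division makes pairs and import supplies the peroxisome, while deacetylation ends their stay. Yours resembles the plant case, so you would see too little and might conclude that no new histones had come.

At this sort of break the ratio barely moves, apparently because sirtuins take off the K56 acetyl group so promptly. An active checkpoint doesn't ensure its survival. You have no cargo to vouch for delivery, so you need to preserve the mark itself.

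Please split each culture, and keep one half in 25 mM nicotinamide from before reassembly through the final harvest. Replace your late endpoint with closely spaced samples spanning the appearance of repair product, because the signal fades even with sirtuins inhibited, possibly through histone exchange. Follow repair and Rad53 in both halves, and plot an uncut locus alongside the break.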